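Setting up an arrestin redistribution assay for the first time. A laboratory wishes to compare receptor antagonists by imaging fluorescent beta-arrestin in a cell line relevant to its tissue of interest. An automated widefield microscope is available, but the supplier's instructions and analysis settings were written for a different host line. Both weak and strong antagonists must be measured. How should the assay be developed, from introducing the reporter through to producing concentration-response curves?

Re-optimise the assay in the new line, using the supplier's settings only as a starting point.

- Introduce fluorescent beta-arrestin-2 by lentivirus and sort for low expression. Add the receptor if endogenous responses are inadequate.
- Image an agonist titration over 2 to 60 minutes, then choose a fixation time.
- Retune segmentation and spot size for the pits or vesicles observed. If cells form only one or two large clusters, counts may miss partial inhibition, so measure total spot area per cell and spot-to-cytoplasm intensity. Check that submaximal agonist gives intermediate values, and aim for Z-prime above 0.5.
- Preincubate antagonists for 30 minutes, longer for slow binders, then add agonist at its EC80. Twelve threefold dilutions from 30 µM, with matched DMSO, cover most potencies. Use EC50 agonist if weak antagonists barely register.
- Normalise to vehicle and agonist controls, check cell counts and fit four-parameter curves from three independent runs.

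IC50 depends on agonist concentration, so compare under identical conditions or use Schild analysis.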